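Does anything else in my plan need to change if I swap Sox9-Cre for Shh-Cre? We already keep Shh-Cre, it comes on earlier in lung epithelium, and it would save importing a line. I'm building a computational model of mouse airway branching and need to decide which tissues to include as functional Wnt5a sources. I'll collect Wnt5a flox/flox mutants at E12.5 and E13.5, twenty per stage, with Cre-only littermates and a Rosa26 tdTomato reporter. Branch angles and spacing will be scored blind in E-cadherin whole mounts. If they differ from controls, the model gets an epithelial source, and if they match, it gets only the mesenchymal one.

Your whole mounts measure whether branch geometry changes when Cre is present in a floxed animal. The model needs to know whether epithelium supplies functional Wnt5a. Connecting the two requires deletion in the right tissue, early enough, and a visible consequence while the other source remains intact.

Shh-Cre serves the first two requirements well. It acts in foregut endoderm before the lung buds, leaving time for existing Wnt5a to decay by E12.5, and it avoids the Sox9-expressing mesenchyme around the airways. The usual allele disrupts one copy of Shh, but your Cre-only littermates share that loss, so it cannot by itself explain a difference. Blind scoring and twenty mutants per stage address bias and give a reasonable chance of detecting a substantial effect. A difference would therefore support an epithelial contribution, although its size might depend on the reduced Shh dose.

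The unsupported step is reading a match as evidence for a mesenchymal source alone. Wnt5a is secreted, and mesenchyme lies directly against the epithelium, so it could supply enough to conceal the loss of a working epithelial source. More embryos would not resolve that. A match would show only that epithelial Wnt5a is dispensable when mesenchymal production is normal, and a model built on the stronger reading could wrongly predict what happens when mesenchymal supply falls. There is also a smaller risk that deletion is incomplete, since tdTomato reports recombination at a different locus.

Make the swap, but change what you do with a match. In that event, first probe for the floxed exon in epithelial transcripts, treating persistent signal as an inconclusive knockout. If it is gone, keep the epithelial term as unresolved and run the model with and without it. Where the predictions you care about agree, omit it for simplicity. Where they diverge, compare mesenchymal deletion with deletion in both tissues, and include the epithelial source if the double deletion is worse.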